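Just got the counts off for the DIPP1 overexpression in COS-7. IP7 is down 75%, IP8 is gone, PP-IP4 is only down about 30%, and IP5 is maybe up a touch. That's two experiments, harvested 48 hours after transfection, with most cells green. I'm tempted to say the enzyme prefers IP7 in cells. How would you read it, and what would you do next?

The overexpression clearly worked, but I wouldn't claim a preference yet. My first suspicion is that your PP-IP4 window includes counts that DIPP1 cannot remove. An unidentified species can comigrate with it, and I(2,3,4,5,6)P5 or its enantiomer forms an earlier peak that coarse fractions can merge with it. If only 40% of the original counts were PP-IP4, a 75% loss would give exactly your 30% drop. The resolved peak can be mostly real PP-IP4, though, so measure that share in COS-7. Tailing from the main IP5 peak would also blunt the drop. Untransfected cells could explain the remaining IP7, but not readily the gap between the two.

Next, split neutralized extracts from vector and DIPP1 cells, and incubate with or without recombinant DIPP1. Try 1 µg for an hour at 37°C, near pH 7, with magnesium in excess of EDTA. Confirm complete digestion of a PP-IP4 spike in a separate aliquot, and collect half-minute fractions on a shallower gradient, integrating the two minor peaks separately. Then recalculate the drop using only the digestible counts.

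If it approaches 75%, the apparent preference is gone. If it stays near 30%, PP-IP4 really is less depleted, though faster resynthesis could explain that as well as slower hydrolysis. A plasmid titration with a catalytically inactive control, plus an in vitro comparison with both substrates mixed, would then be worthwhile.

Make this your third replicate and normalize to lipid counts. I wouldn't interpret the IP5 rise, since small changes in that large pool are easily noise.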